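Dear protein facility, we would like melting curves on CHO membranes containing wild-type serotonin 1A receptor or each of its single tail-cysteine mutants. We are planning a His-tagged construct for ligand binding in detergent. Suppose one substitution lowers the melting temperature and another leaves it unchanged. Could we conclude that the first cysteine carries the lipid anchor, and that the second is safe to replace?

Dear colleagues, both conclusions ask an indirect measurement, made in one setting, to speak for something it hasn't tested. A substitution can destabilise a protein without removing any modification, and a modification can seem unimportant for as long as the surroundings compensate for its loss.

With the cannabinoid receptor CB2, your reasoning would fail twice. The palmitoylated cysteine is the one whose replacement looks innocent in membranes, yet that mutant is markedly unstable in detergent, possibly for want of a micelle anchor. Its neighbour matters in membranes and hardly at all after purification. We don't know how widespread this reversal is, but you could misassign the site and remove a residue you need.

We suggest answering each question directly. For the site, we would run tandem mass spectrometry on wild type and mutants, with no reduction or alkylation, looking for a 238.23 Da addition on cysteine. The group is labile, so a missing signal won't prove absence. For the construct, send us cells for wild type and every functional mutant, whatever their membrane curves. We would purify them all into your final detergent, with matched ligand, and rank them by binding retained after heating.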